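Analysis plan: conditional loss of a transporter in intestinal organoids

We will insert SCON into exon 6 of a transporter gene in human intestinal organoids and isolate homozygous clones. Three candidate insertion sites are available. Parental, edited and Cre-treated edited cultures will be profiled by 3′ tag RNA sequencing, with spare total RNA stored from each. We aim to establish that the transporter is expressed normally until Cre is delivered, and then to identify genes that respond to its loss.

Rationale. Gene counts will not establish allele function, because 3′ tags do not reveal splicing at exon 6. The cassette's donor survives Cre and can join exon 7, removing the remainder of exon 6, termed B. An affected allele may lose B from a fraction of messages before recombination and virtually all afterwards, while still yielding tags. Experience differs between laboratories and the prevalence is unknown, so every clone will be tested.

Site selection. We will require that B's length is not a multiple of three and that its omission creates an early stop. In-frame omission would bypass the cassette's stops and might leave a working transporter. Unchanged splice scores will not count as evidence against skipping.

Transcript structure. All three conditions will undergo RT-PCR from exon 5 to exons 7, 8 and 9. Relative to parental products, skipping removes the length of B, while retention adds 189 bases before Cre or 55 after it. Major and minor bands will be sequenced, with extra bands shared by parental cultures treated as probable native isoforms.

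Rare retention. A cassette-primed reaction will include a synthetic positive template and controls lacking reverse transcriptase. Products reaching only B will be considered possible excised RNA. Detecting the remnant will not rule out skipping.

Primary validation measure. We will quantify the B to exon 7 junction and a distant junction by qPCR. Each will be reported as 100 × 2^(−ΔΔCt), where ΔCt is target minus reference Ct and ΔΔCt is sample ΔCt minus mean parental ΔCt. A lower B junction value will support skipping.

Interpretation. A deficit before Cre will flag a possibly impaired baseline, and differential expression will then be reported against both parental and untreated edited cultures. After Cre, persistent tags will be considered compatible with a null if B is absent and the frame is shifted. Protein loss will be checked where an antibody permits.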